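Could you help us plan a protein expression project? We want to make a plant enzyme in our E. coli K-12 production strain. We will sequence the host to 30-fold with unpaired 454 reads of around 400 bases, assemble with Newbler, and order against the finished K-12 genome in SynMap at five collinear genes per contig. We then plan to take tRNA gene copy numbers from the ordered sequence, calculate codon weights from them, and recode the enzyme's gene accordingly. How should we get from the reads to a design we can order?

Verify the tRNA inventory locus by locus before calculating any weights. Your pipeline shows about 46 of K-12's 86 tRNA genes, and nearly all the rest belong to tandem clusters and rRNA operons at contig breaks, very likely because 400 bases is too short to get through those repeats. The losses are uneven, so weights taken from the draft could penalise codons that your host reads perfectly well. Doubling every count would not correct that.

1. Save the raw reads and all contigs, including those SynMap leaves out.
2. Run a single tRNA predictor with the same settings on the finished reference, the whole contig set and the ordered sequence.
3. Align the draft to the reference. For each reference locus, record the anticodon, which scans contain it, and whether it lies at a break. This distinguishes prediction differences, assembly losses and ordering losses.
4. Add any tRNA-bearing unplaced contigs to your inventory. They might restore some genes, but one copy there could stand for several in the chromosome, so do not read copy number directly from them.
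5. Search the reads for each gene still missing, giving priority to isolated genes away from breaks. For a repeated gene, a match shows that at least one copy exists, and you need unique flanking sequence to assign it to a locus.
6. Build the copy-number table. Use reference values for unresolved repeat loci, mark them as assumed, and subtract only deletions you have confirmed.
7. Calculate the weights from that table, then see whether plausible changes in the assumed values would alter your codon choices.

If the design hinges on an unresolved locus, try reads long enough to cover the whole repeat, and confirm on one sample that they recover it. Taking the present library to 50-fold will leave the shortfall in place. Otherwise, order the gene designed from the reference copy numbers, amended for confirmed changes.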